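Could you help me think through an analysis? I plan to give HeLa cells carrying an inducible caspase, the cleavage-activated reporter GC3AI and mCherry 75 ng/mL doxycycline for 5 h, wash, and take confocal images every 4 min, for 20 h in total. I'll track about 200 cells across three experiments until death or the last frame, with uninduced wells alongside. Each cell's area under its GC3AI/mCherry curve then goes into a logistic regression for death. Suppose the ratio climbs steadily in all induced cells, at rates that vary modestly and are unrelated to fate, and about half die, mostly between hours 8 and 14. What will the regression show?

Let's draw the ratio against time. Every cell follows a rising line with roughly the same slope, whatever its fate. Now we shade the area under each line, stopping at death or the last frame. The survivors' shading runs to 20 hours, while the dying cells' shading mostly stops between 8 and 14. So the outcome itself sets how much area a cell can accumulate.

How big is that effect? For a roughly linear rise from near zero, area is half the slope times the duration squared. A survivor collects 200 times its slope, whereas a cell dying at 8 to 14 hours collects about 32 to 98 times its slope. That gives survivors a twofold to sixfold advantage, which modest variation in slope will barely blur. A substantial baseline would shrink the gap but keep its direction. Dividing by time tracked won't rescue us either, because a rising signal also has a higher mean when followed for longer.

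We should therefore expect a strong negative coefficient, with larger area apparently predicting survival, and possibly near-complete separation that makes the fit unstable. It will look as though caspase activity protects cells, although it only reflects longer observation. To ask the intended question, we can use the slope or area over a common window ending before deaths begin, say the first 6 hours, or fit a Cox model with the current ratio as a time-varying covariate. Under your assumptions, either should show essentially no association with death among induced cells.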